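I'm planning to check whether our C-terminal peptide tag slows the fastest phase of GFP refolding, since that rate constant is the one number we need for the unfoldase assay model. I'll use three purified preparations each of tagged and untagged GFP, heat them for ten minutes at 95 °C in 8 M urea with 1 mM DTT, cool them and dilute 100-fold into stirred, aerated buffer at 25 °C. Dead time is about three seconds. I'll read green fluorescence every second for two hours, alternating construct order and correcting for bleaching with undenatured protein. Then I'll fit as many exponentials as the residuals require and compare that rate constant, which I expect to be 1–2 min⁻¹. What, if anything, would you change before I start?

A rate constant of 1–2 min⁻¹ means a half-time of roughly 20 to 40 seconds. Your dead time loses at most about a tenth of that phase, and reading every second covers the remainder generously. Two hours should also define the slower phases well enough to separate them from it.

Fluorescence only reports folding if the chromophore is already made. Yours is purified, matured protein, and the chromophore is a covalent structure that should survive unfolding. I wouldn't expect 1 mM DTT to reduce it, and any reoxidation would be far slower than the phase you want. Dilution leaves 80 mM urea and 10 µM DTT, both small and identical between constructs.

The heating deserves a thought, because hot urea generates cyanate, which can carbamylate amines. Some modification is plausible, but the exposure is short and both constructs share nearly all the same targets. GFP is also hard to unfold, so a gentler treatment could exchange that modest risk for incomplete denaturation. With freshly made urea, I would keep it.

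Aggregation should be limited by the stirred, hundredfold dilution, and modest losses would affect amplitude more than rate. Undenatured protein may not bleach exactly like a refolding sample, but little of that error can accumulate in the first two minutes. Alternating the order handles drift, and independent preparations give you the right replicates.

That leaves the fitting. Adding exponentials until the residuals flatten works for describing one curve, but you are comparing a parameter across curves. With 7,200 points, a tiny drift can justify an extra term in one trace, splitting its fast phase and changing what the fastest constant means.

I would run the experiment as planned, and use the same number of exponentials for all six preparations, choosing the smallest that describes them adequately while leaving their rates free. Report the tagged to untagged ratio with an interval based on variation between preparations. I'm fairly confident this will give the number your model needs, although a slowing of only ten percent may remain unresolved.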